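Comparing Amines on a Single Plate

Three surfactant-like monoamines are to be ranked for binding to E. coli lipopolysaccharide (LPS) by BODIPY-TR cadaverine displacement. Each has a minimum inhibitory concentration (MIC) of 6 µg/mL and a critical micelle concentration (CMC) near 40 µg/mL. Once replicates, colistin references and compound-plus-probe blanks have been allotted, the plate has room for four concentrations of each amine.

Use 0.75, 1.5, 3 and 6 µg/mL, doubling from one eighth of the MIC. Despite their single charge, such compounds can displace much of the probe at these doses. Reaching higher for a plateau can understate binding, because the signal may decline from about twice the MIC, and at only half the CMC. Mixed micelles containing LPS probably quench the probe, which the blanks would miss.

This window has limited support, so first titrate one amine to 24 µg/mL with LPS present. Lower the series if it peaks early, and rank only on rising segments at matched molarity.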